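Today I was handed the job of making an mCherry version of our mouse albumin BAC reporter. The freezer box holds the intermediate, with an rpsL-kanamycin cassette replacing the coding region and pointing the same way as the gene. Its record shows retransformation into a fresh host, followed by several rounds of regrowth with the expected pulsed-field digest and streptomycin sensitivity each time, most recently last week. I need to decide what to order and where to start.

I pause at the cassette's direction, because it can decide whether an intermediate survives in E. coli. At human transthyretin, the cassette has to oppose the gene to give a stable clone. That is only one locus, but if I were starting at an untested one, I would build both orientations.

Here, though, the intermediate already exists, and it keeps its digest and streptomycin sensitivity after retransformation and regrowth. Those are exactly the tests I would use to choose an orientation. This one has passed, and flipping it would gain me nothing.

I will go straight to the usual exchange. I need primers that amplify mCherry in the gene's direction, with 50-base arms matching the DNA on either side of the cassette. I will streak the stock on backbone antibiotic plus kanamycin, restore the recombineering functions, electroporate the product and select on backbone antibiotic plus streptomycin. After junction PCR, I will retransform a positive clone to remove residual intermediate, repeat the digest, and sequence the insert and both junctions.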